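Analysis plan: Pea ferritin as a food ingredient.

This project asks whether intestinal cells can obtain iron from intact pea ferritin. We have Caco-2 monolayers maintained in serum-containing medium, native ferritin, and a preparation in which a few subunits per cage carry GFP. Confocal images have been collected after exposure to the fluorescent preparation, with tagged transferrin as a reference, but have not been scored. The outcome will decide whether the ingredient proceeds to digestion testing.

The primary endpoint will be relief of iron starvation. Images cannot justify rejecting the ingredient, because tags divided by iron atoms is around 1:1,000 for loaded ferritin, compared with 1:2 for singly tagged human transferrin. The fusion might also bind poorly.

The essential design choice is to use iron-depleted monolayers with verified normal endocytosis, since replete cells have no deficit to reverse. After chelation and washing, cells will receive native loaded ferritin, heat-denatured ferritin or ferric ammonium citrate at matched iron doses. Iron-free ferritin and buffer will be negative controls. The medium will lack serum and transferrin, except in positive-control wells given loaded transferrin basolaterally. A trafficking-impaired arm will test dependence on vesicle transport.

We will quantify transferrin receptor mRNA relative to buffer, choosing the exposure time from the controls. A decline will count as rescue. We will credit intact ferritin if it outperforms denatured protein and free iron while empty cages do nothing.

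This design is adapted from indirect evidence in flies and requires validation here. Success would not establish endocytosis or absorption by a healthy gut.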